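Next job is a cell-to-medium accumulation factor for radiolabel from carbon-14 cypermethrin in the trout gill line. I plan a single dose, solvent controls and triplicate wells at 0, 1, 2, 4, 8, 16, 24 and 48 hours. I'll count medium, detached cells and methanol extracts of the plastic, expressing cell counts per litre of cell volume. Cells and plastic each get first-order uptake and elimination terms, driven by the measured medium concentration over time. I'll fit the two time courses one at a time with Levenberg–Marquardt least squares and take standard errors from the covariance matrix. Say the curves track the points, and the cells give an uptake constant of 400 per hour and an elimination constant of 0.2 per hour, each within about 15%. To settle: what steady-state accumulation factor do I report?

Report a steady-state accumulation factor of about 2,000 litres of medium per litre of cells, from 400 per hour divided by 0.2 per hour. It describes total carbon-14, meaning cypermethrin plus any labelled metabolites.

Cells and plastic draw on the same medium, so could fitting them separately distort the constants? It would if I were predicting the medium concentration from the dose while ignoring one sink. Here the measured medium concentration drives both fits and already includes whatever the plastic removed. Given that input, the cell equation contains no plastic parameters, so a joint fit should give much the same answer. The separate fits stand.

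The sampling also suits these rates. The elimination half-life is about 3.5 hours, and cells would reach 95% of steady state in about 15 hours at constant exposure, so the points cover both the rise and the equilibrated phase.

Two independent 15% errors give roughly 21% on the ratio, or 2,000 ± 400. I'll include the covariance for the final standard error, which will probably be smaller because the two constants tend to be positively correlated.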